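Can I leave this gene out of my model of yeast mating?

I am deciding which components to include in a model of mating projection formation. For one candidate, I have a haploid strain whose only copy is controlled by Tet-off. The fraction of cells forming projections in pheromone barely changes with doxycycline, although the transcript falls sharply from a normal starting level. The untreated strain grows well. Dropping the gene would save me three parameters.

Keep it until you know how wild-type cells respond in the same assay. A flat result could mean that projections need little of this gene. It could also mean that swapping the promoter already damaged projection formation about as much as repression can. Healthy growth and a normal RNA level fit either explanation, and the two lead to different models.

Transform your strain with an integrating copy of the gene under its own promoter and terminator. Expose that strain, your current one and their wild-type parent to pheromone on the same day, with and without doxycycline, using replicate cultures. Then divide your strain's responding fraction by the parent's under each condition.

If the drug-free ratio is well below 1 and the native copy brings it back, the gene belongs in your model. Use the treated ratio as the total knockdown effect. A deficit without rescue calls for checking the strain and constructs. If both ratios are close to 1 with narrow intervals, omission is defensible for these conditions, though a knockdown can retain activity that a deletion would remove.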